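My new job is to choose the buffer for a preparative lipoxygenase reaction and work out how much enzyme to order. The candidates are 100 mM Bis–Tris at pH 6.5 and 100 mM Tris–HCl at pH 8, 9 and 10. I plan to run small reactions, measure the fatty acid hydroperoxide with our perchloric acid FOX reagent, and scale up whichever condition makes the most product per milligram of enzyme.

I should test one known product concentration in all four buffers before choosing anything. Even with excess acid, cumene hydroperoxide gives about double the FOX color in Tris at pH 10 versus pH 8. My product needs its own check, or I could mistake stronger color for higher yield and order too little enzyme.

I will use fresh triplicates in the linear range, one reagent batch and each buffer's blank. Where responses differ, I will try separate curves in the actual reaction buffers and base the order on those converted yields.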